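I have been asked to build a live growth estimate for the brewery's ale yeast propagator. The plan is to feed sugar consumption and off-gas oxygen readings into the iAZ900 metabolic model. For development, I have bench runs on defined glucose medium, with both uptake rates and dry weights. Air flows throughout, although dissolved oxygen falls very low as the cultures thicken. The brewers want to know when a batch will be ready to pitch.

The dense stage matters most to the brewers, and it is where this model is likely to promise too much yeast. Even with both uptakes constrained, iAZ900 can exploit a loop through unsupported mitochondrial aspartate transport at high glucose-to-oxygen ratios. Agreement early in a run would conceal that.

The same reaction is r_1117 in Yeast 7. I need to locate it here by its equation and give it bounds of (0, 0) at every time point, taking care to keep the real aspartate-glutamate exchanger. Then I will maximize growth before and after the edit, subtract the rates calculated from dry weight, and plot the differences against the uptake ratio.

One edit may not do it. If the high-ratio points stay optimistic, I will lock the worst one at maximum growth, minimize summed absolute flux, and look for cycles running far faster than sugar comes in. Reactions unsupported by their proteins' known functions get disabled in turn, with a full rerun each time. Any maintenance adjustment must wait, since it would leave the loop available.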